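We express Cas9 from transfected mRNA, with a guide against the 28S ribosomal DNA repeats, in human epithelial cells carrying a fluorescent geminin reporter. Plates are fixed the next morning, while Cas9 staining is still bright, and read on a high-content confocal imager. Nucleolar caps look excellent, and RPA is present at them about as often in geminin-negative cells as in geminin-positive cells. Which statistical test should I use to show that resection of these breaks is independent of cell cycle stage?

The detail that matters is that Cas9 is still present after a whole night. Any accurately repaired target can be cut again, so your G1 cells may have faced breaks for many hours. No test on that endpoint can tell you whether S/G2 cells resected first.

When ribosomal DNA is cut by transfecting I-PpoI mRNA, nucleolar RPA is largely confined to S/G2 for 2 hours. It emerges in G1 at about 4 hours, and both groups can be positive by 6. Your system needs its own timing:

1. Fix wells at 0, 1, 2, 4 and 6 hours, adding later times if Cas9 cuts slowly.
2. Confirm comparable early damage in both reporter groups with γH2AX and, ideally, Cas9 staining. An uncut cell will also lack RPA.
3. Have the software count RPA foci inside nucleoli and at their edges. Foci can precede caps, and caps alone do not demonstrate resection.
4. Set the positivity threshold using catalytically inactive Cas9 with the same guide.
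5. For each group and time, divide RPA-positive damaged cells by all damaged cells, and plot both curves.
6. **Make your main comparison at the earliest time when both groups are clearly damaged and S/G2 RPA exceeds background.** This choice matters most.
7. Check that the signal falls with CtIP depletion or MRE11 inhibition and comes with RPA2 Ser4/Ser8 phosphorylation.

If the curves separate and then converge, report that prompt resection depends on stage and that G1 resection emerges after prolonged exposure. Persistent breaks from recutting are a plausible but untested explanation, and these curves cannot exclude intrinsically slow G1 resection.

For now, your plates show only that both groups can accumulate RPA by morning. More overnight plates would repeat the same bias.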